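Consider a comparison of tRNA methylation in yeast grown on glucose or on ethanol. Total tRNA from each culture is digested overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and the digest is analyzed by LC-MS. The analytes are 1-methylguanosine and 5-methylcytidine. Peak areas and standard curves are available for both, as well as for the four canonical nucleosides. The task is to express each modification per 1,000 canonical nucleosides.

Before converting areas to amounts, consider which nucleosides are being counted. Extensive digestion with these enzymes can release some mnm5s2U, and its seleno and geranyl relatives, as an unidentified product 154 Da heavier. Their free nucleoside peaks can therefore undercount them, even with little dinucleotide remaining and good spike recovery.

Neither analyte here belongs to that family of wobble uridines, so ordinary calibration applies. Convert each area to moles with its own standard curve, divide each modification by the summed moles of canonical nucleosides, and multiply by 1,000.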